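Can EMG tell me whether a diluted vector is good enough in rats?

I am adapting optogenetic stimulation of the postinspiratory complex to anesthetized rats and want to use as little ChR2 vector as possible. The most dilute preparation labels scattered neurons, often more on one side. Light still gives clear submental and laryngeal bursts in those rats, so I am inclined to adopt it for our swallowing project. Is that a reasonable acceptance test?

Best answer: You need timing as well. It seems natural that inadequate expression would silence the submental channel, but in anesthetized mice sparse, uneven expression can recruit both muscle groups without organizing a swallow. Your test could approve a dilution that does only that.

Give each rat water to establish its normal sequence. Then deliver several pulse lengths between 40 and 200 ms throughout the breathing cycle. Measure laryngeal peak time minus submental peak time, and plot burst length against pulse length for each rat and response pattern.

Swallows should give a positive difference and a flat line, and should continue after brief flashes. Paired bursts with a negative difference and a rising line, confined to the illumination, belong in their own atypical mixed category. Keep that apart from mainly laryngeal activation and from no response, and judge the dilution on true swallows alone.

The reversed pattern is provisional in mice and has not been established in rats. Check it by having someone who has not seen the EMG count labeled cells on each side.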